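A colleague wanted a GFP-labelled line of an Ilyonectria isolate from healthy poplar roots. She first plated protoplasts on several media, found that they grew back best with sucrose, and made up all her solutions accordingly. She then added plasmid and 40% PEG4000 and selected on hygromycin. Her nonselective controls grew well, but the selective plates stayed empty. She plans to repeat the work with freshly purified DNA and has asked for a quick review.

Change the buffer sugar before replacing the DNA. Good regeneration does not predict transformation, and in Ilyonectria sucrose or sorbitol can give almost nothing where mannitol works. Suspend the protoplasts in 200 g/L mannitol, 50 mM Tris-HCl (pH 8.0) and 50 mM CaCl₂, and make the 40% PEG4000 in that same buffer. It is nearly saturated, so dissolve it warm and watch for crystals. Few isolates have been examined, so check yours by crossing all three sugars with 20%, 40% and 60% PEG in triplicate, keeping whichever pairing yields the most transformants.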